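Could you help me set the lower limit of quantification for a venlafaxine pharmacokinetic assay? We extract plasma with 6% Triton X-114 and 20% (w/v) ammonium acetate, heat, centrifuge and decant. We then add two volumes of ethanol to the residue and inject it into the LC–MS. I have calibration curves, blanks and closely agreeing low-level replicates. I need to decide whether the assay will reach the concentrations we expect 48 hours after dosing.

Check for aqueous liquid underneath your extract, and remove it before you fix the limit. At your salt concentration, Triton X-114 can form a middle band with water-rich layers on both sides. Decanting leaves the bottom layer behind, so your present curves may describe a diluted, salty extract. Both dilution and ion suppression could cost you the late time point, and tight replicates exclude neither.

First, examine a pilot plasma tube straight after centrifugation. If it has three layers, decant the top one, then slowly aspirate the bottom one with a microsyringe whose tip rests at the base of the tube. Measure what remains and base your two volumes of ethanol on that figure.

Next, prepare new calibrators, blanks and low controls in the same way. Determine recovery from spikes added before and after extraction, and evaluate matrix effects separately.

Finally, take the lowest level that meets your accuracy, precision and signal criteria, and compare it with the expected 48-hour concentration. If 10% salt gives adequate recovery and only two layers, you could validate that simpler preparation instead.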